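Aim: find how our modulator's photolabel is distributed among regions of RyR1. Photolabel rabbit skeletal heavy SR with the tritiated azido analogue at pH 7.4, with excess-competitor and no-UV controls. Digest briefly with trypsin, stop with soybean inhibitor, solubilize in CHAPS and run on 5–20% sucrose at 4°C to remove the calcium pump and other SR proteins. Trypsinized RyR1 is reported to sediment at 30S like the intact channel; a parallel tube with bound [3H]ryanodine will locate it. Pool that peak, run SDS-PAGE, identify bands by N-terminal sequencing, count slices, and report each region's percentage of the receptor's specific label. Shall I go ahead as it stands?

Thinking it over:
My percentages will describe the whole receptor only if what reaches the gel fairly represents what was labelled. The azide will also react with lipid and abundant proteins such as the calcium pump, but the competitor and no-UV samples, together with the gradient, deal reasonably with that. Tritiated ryanodine can't contaminate my slices because it is in a separate tube. Soybean inhibitor is small enough to stay near the top, well away from the bands I'll sequence.

Trypsin needs more thought. I'm using it to divide the receptor into identifiable regions, but it can also cut exposed segments free, and CHAPS may release pieces that were only loosely held. The gradient would then remove those along with the pump. Does sedimentation at 30S exclude this? The tetramer exceeds two megadaltons, so it could shed several percent of its mass without a shift I'd notice, and that small portion could carry most of my photolabel. Bound ryanodine tells me that the pore assembly survives, which says little about peripheral cytoplasmic loops.

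Nothing downstream would expose the loss. The retained bands would sequence properly, their labelling would be competable, and their shares would add to one hundred percent because I had normalized them that way. A minor site could become the apparent main one. Counting the top of the gradient wouldn't settle it cleanly, since released peptides would be mixed with free photoproducts and other labelled proteins.

I'll go ahead with one addition, keeping an undigested portion of the same labelled membranes and their competitor control, and taking them through matching gradients and gels. I'll compare specific counts in intact RyR1 with the sum in the identified fragments, for equal starting material. If they agree within replicate error, my planned percentages stand. If the fragments fall short, I'll use the intact receptor as the denominator and report the deficit as unassigned. The label may well all stay aboard, but I'm confident that sedimentation alone cannot show that it does.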